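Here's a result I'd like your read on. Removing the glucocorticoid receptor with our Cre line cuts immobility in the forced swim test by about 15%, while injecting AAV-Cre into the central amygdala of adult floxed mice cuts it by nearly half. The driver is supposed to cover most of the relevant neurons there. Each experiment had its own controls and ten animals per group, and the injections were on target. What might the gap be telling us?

My best bet is that the virus removes GR from more of the cells that matter. First, though, test the genotype or treatment by experiment interaction, because with ten per group, 15% and nearly 50% may not reliably differ. If the gap holds, I'd consider these in order:

1. The deletions differ. Driver expression doesn't guarantee recombination, and the virus also reaches neurons outside that population. Count GR loss by cell type in both sets of brains. If the driver leaves its own cells intact, try flox/null mice.
2. Early deletion allows compensation. This gains ground if GR loss looks equivalent, and an inducible driver would test it.
3. The driver deletes GR elsewhere, with opposing effects. Check baseline and stress corticosterone, especially if it hits the PVN or pituitary.
4. AAV-Cre is itself damaging the amygdala, which a GFP control wouldn't reveal. Stain for NeuN and Iba1, and lower the titer if you see damage.

Start with the staining, since it can settle the first and last. Next time, run both approaches together, add AAV-Cre in wild-type mice, and inject some conditional knockouts too. A further drop in those would point to spared cells, provided the wild types are unaffected. Include an open field, because hyperactivity also reduces immobility.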